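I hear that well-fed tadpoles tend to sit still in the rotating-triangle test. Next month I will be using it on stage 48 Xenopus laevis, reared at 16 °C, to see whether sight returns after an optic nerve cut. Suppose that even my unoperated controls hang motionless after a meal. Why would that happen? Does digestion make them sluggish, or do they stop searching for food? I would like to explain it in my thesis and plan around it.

The cause is unsettled. Satiated tadpoles of this age often do swim too little for anyone to call their direction in that test, but this is bench experience, and it doesn't isolate a reason. Being full may itself reduce swimming. It is also possible that animals swim in bouts, and that scoring at one instant catches them in a pause. Neither digestion nor reduced foraging has been shown to be responsible, so your thesis should describe the behavior and offer any explanation as a possibility.

You can plan without the explanation, because a 24-hour fast works for the animals and display you describe. Report it as the schedule you used, without calling it required or optimal. Don't read stillness as failed nerve repair, and include blind controls, since about two in five of those will travel with the triangles anyway.

Reserve the fast for this assay. In color-avoidance training, hungry tadpoles in practice fail to learn, so they need food before and during sessions. For next month's test, clear the food from every group's tank 24 hours ahead.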